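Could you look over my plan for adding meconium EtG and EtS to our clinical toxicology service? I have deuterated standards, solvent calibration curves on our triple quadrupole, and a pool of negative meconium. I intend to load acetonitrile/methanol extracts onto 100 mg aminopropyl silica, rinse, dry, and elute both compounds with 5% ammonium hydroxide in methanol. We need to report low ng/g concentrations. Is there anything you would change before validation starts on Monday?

I would change the elution. Your eluent will recover standards almost completely, but it also releases meconium interferences, which solvent curves cannot reveal. After your rinse and drying, use these fresh solutions in this order.

1. Apply 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile and save it as the EtS fraction. Replacing methanol with acetonitrile is what leaves EtG and the interferences on the sorbent.
2. Apply 1 mL of 1% formic acid in methanol, followed by 1 mL methanol. Discard both and dry for 3 minutes. Coming after ammonia, this much acid removes interferences without stripping EtG.
3. Apply 1 mL of 3% formic acid in methanol and save it as the EtG fraction.

Dry the fractions separately under nitrogen at 50 °C to avoid forming ammonium formate, then combine them in 100 µL of 0.1% aqueous formic acid.

These strengths have not been established across brands. Before Monday, spike your negative pool and measure every fraction, weakening the acid wash if it contains EtG. Make your calibrators in that pool too.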